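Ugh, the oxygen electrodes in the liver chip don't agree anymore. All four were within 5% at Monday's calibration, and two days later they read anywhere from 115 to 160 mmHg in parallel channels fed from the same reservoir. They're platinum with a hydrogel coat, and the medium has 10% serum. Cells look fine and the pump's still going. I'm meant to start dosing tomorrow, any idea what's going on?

My best bet is uneven protein fouling, which can easily lower sensitivities that much after two days in serum. Next come small bubbles on the electrodes, then reference drift. If the coat is thick pHEMA and you pulse every few minutes, the pulsing itself can push readings up unevenly. If the sensors sit downstream of the cells, unequal flow could also be producing real differences.

Look for bubbles under the microscope and flush out any you find. Then run incubator-equilibrated medium through at three to five times normal flow, if the cells tolerate it, until the readings settle. At 37 °C in humidified air with 5% carbon dioxide, expect about 140 mmHg, so 160 already suggests a sensor error other than fouling.

If the readings converge, the differences were probably real. Weigh an hour's effluent from each channel at normal flow and clear any restriction. If they stay apart, shift the polarisation by 50 mV each way. A large current change means you are off the oxygen plateau, so restore the reference or adjust the potential. Little change points to altered sensitivity, so recalibrate each electrode against the equilibrated medium, keeping Monday's zero. If you pulse frequently and the high channels have crept up steadily, switch to hourly readings tonight and see whether the climb slows.

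You can dose tomorrow if they hold within about 5% overnight. Repeat the flush check daily, including in the vehicle control, and express results against each channel's own baseline. If one keeps drifting, drop its oxygen data and rely on effluent albumin or LDH for that channel.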